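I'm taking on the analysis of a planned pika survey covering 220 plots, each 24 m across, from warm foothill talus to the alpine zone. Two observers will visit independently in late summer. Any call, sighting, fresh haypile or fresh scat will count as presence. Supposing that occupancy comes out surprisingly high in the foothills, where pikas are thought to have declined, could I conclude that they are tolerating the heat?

That conclusion would rest on unexpected positives from a group that should be mostly negative, with no estimate of how often negatives get misread. Ordinary errors can furnish just such exceptions. I think of daily imaging in young mouse cortex, where labelled terminals that have only moved are counted as lost and newly formed, making the wiring seem more changeable than it is.

Abandoned talus can still hold pellets and hay, some of which will be judged fresh. A surviving pika nearby can also be heard as though inside an empty plot. Both would raise foothill occupancy and flatten the temperature relationship, so I might announce persistence where animals have gone.

To make the claim, I need each sign modelled with its own true and false detection probabilities. I'll ask for separate records and enough description to grade every find. Fresh pellets bound by mucus confirm current occupancy, whereas loose ones alone are ambiguous. Confident sightings confirm it too, but calls and lone haypiles don't. Setting false detection to zero for confirmations makes the rates separable. If confirmations are scarce, I'll trim covariates and vary the priors, and report foothill persistence only if it survives those refits.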